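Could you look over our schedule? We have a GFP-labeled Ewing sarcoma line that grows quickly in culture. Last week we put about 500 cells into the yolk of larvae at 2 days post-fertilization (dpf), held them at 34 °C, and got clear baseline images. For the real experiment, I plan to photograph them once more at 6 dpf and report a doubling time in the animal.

First establish that your line grows in yolk. Ewing sarcoma can almost disappear there while expanding in the perivitelline space. Yolk grafts can increase, plateau, or dwindle, and labs disagree, so run this pilot.

1. Inject one cell preparation into each of those sites in separate larvae, all at 34 °C.
2. Photograph every day, recording age and time since injection.
3. Sum area × mean fluorescence over all deposits to get burden, B. Verify proportionality to known cell doses, and plot 100 × B(t)/B(0).
4. If a peak emerges, lock in that day and report B(peak)/B(0) and B(final)/B(peak). If none does, use B(final)/B(0).
5. Follow up any drop with a tolerated dexamethasone dose against vehicle.

Your single late photograph could miss an entire growth phase. In one mouse melanoma model at 31 °C, burden climbs to around 170% by day 3 (250% for tumor-repopulating cells), then plunges at 5 to 6 dpf. Dexamethasone prevents that plunge, which suggests host immunity without proving it. Your sarcoma may never peak.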